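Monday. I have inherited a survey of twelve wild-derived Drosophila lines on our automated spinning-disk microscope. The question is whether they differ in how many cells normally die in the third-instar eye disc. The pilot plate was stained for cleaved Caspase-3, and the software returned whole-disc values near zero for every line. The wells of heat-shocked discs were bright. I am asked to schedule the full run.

Before I book anything, I need to know whether this assay can see ordinary death. The heat-shocked wells only tell me that it sees induced death, which Caspase-3 can do while missing the baseline. Automation would repeat that bias across hundreds of discs.

I will run another pilot with anti-cleaved Dcp-1 (Cell Signaling, Asp216) at 1:200. Siblings will get Caspase-3 in separate wells, because both primaries come from rabbit. Dcp-1 might uncover a strip of dying progenitors just anterior to the furrow. The support for that is thin, and normal discs stay almost empty in some hands for no known reason, so our own lines must be the test.

The software also needs changing, since averaging over whole discs would dilute a strip. I will add phalloidin to find the furrow, make maximum projections and divide positive pixels by total pixels in the anterior eye field. Exposure, laser power and threshold will stay fixed.

If both antibodies give next to nothing, I will record little detectable apoptosis. That would not show that the lines lack death or have equal amounts.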